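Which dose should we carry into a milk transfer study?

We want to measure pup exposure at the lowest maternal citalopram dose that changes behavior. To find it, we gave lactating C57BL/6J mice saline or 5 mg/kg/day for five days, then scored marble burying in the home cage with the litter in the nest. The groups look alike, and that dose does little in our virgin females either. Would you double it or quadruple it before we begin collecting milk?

The usual move is to raise the dose until the groups differ, but that assumes your controls bury enough for a decrease to show. Dams with pups bury only about one of 20 marbles. Your comparison would look negative even with an effective drug, and escalating could leave you measuring pup exposure at a needlessly high dose.

The virgins provide no confirmation. Your regimen can leave them unchanged while bringing separated dams down to roughly the with-pups level. I would redo the dose selection as follows.

1. Standardize on postpartum day 10 and six pups per litter.

2. Remove the litter for testing, which is the change that matters most. A novel cage containing pups has the same problem as the home cage. Keep them warm in another room so that their ultrasonic calls are inaudible, and separate every dam for the same time.

3. Let her settle alone on 5 cm of sawdust for 30 minutes. Add 20 marbles, wait 20 minutes, and count those at least two-thirds covered.

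4. Try this first in untreated dams with and without pups, since the evidence rests on small groups from one laboratory. The gap between the means is approximately your usable range.

5. Pick an expected reduction within that range. For 80% power, allow about 16 × (SD / reduction)² dams per group.

6. Retest 5 mg/kg/day intraperitoneally for five days, with the last injection 30 minutes before testing. Add lower doses, since you want the minimum.

7. Verify that saline dams bury well above the with-pups level. Check sedation using rotarod and activity against saline dams, because mothers move less than virgins anyway.

Take forward the lowest dose that reduces burying without motor impairment. Describe it as active on burying during pup separation, which does not establish efficacy in postpartum depression.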